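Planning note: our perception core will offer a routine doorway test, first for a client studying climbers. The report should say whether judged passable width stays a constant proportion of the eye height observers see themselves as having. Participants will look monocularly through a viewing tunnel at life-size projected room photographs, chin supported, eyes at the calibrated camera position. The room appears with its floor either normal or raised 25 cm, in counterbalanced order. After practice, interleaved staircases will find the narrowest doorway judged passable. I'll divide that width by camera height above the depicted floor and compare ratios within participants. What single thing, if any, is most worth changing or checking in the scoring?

Dividing by geometric eye height makes sense for someone standing in a real, level room. The floor continues under their feet, apparent eye level lies near the true horizon, and that horizon crosses the doorway one eye height above its base. Your report concerns the eye height people see themselves as having, so camera height can stand in for it only if those relationships carry over well enough.

Perspective distortion is little worry with life-size images viewed from the calibrated position. Monocular viewing, the tunnel and the chin support suppress the main cues to screen flatness, while practice and counterbalancing deal with order. Climbers may have unusual builds or criteria for squeezing through, but stable differences cancel within participants.

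The floor manipulation is harder to dismiss. The tunnel hides the ground connecting observer and room, and their posture signals no change when the depicted floor rises. If they simply rescaled the whole scene, width and eye height would scale together and your ratio would survive. However, the room's visible structure can also shift apparent eye level, and calibrating the camera does not establish where observers see that level meeting the doorway.

Suppose camera height falls from 160 to 135 cm, but apparent eye level above the floor falls only to 148 cm. Someone holding a perfectly constant proportion of 0.30 would give thresholds of 48 and 44.4 cm. You would score these as 0.30 and 0.33, and report a 10% departure from constancy. Those numbers are illustrative, but any such error differs by condition, so comparing within participants would not remove it.

The thing to change is therefore the denominator. In each floor condition, have participants set a marker to their apparent eye level at the doorway, over several trials separate from the staircases. Divide threshold width by the mean setting's height above the depicted floor, in the same scene units. With camera height alone, you risk mistaking a shift in perceived eye level for a failure of eye-height scaling.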